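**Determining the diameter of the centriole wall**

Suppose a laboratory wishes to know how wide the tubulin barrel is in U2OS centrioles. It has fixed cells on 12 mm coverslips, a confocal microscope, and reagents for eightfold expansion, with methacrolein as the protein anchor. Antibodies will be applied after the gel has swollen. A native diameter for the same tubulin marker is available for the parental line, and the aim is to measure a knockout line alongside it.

Dividing an image distance by the gel's expansion factor works only if the organelle expands as much as the gel. With methacrolein, this depends strongly on anchoring time. The best window is about 7–10 minutes. By 20 minutes, expect to lose around 15% of the expanded diameter, and by three hours about a third, probably through overfixation. The long incubations familiar from other anchors can thus leave a fivefold centriole inside an eightfold gel. Very brief anchoring also gives undersized rings.

1. Incubate the coverslips in 0.1% (v/v) methacrolein at 37 °C for 7–10 minutes, handling the reagent in a fume hood. Do this before gelation, since combining the steps can fragment the tubulin signal.
2. Withdraw the solution on time and wash in PBS two or three times, for 5 minutes each.
3. Embed in PBS containing 12% dimethylacrylamide, 34% sodium acrylate, 10% acrylamide, 0.0001% bisacrylamide, 1% NaCl, 0.15% APS, and 0.15% TEMED. Allow 1 hour at 37 °C. Reducing the dimethylacrylamide can produce a larger gel with smaller centrioles.
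4. Heat at 85 °C for 1.5 hours in 200 mM SDS, 200 mM NaCl, and 50 mM Tris, pH 6.8.
5. Wash, expand, immunolabel, and expand again. Divide the final gel width by its cast width.
6. Measure about 20 end-on parental centrioles at a consistent level. Calculate local expansion as mean expanded diameter divided by native diameter. Confirm that staining is continuous and that two concentric structures retain their diameter ratio.

When local and gel expansion agree, convert the measurements from identically prepared knockout cells. Otherwise, test anchoring for 3, 7, 10, and 20 minutes before altering denaturation. Aim for agreement, because excessive denaturation can make rings too large.

The evidence for this window is limited, so repeat the calibration when the fixative, target, or sodium acrylate batch changes. The timing is not established for tissue or other anchors.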